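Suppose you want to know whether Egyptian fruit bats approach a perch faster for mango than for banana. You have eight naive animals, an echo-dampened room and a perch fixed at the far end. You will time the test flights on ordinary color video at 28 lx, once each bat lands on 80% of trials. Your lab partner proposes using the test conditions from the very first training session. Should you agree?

Think about when that habit gets you into trouble. For tests near 0.76 lx, it leaves naive bats below 80% even after some hundred trials, so you would teach and rehearse the task in the light, then retrain in dimness with the perch unmoved.

But your video will be shot at 28 lx, and at that level these bats do learn to land reliably. They will never need to perform in near darkness. So agree with your partner. Train at 28 lx until each bat reaches 80% on two consecutive days, and start timing.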